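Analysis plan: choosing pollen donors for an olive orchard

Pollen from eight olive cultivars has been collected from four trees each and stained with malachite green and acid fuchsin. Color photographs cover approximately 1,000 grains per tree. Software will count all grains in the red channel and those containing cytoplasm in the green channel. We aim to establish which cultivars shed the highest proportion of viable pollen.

Each tree's viability will be 100 × summed green count / summed red count, with a different lower size limit for each channel.

To fix these limits, we will measure manually identified aborted grains, viable grains, and any stained droplets beside them in all cultivars. The red limit will fall below the smallest aborted grain, and the green limit immediately below the smallest viable grain.

A common low limit is unsuitable because such droplets, thought to be extruded cytoplasm, enter the green count alone. One for every ten viable grains would report 80% as 88%. Because their frequency can depend on cultivar, sampling more trees would not remove the error.

Channels will be thresholded separately, then dilated, filled, eroded, and divided by watershed. We will run both green limits and inspect the excluded objects. Since the procedure was established in grapevine, each olive cultivar will be validated against manual scoring, which will replace automation if droplets reach the size of viable grains. Conclusions will concern staining and make no claim about germination.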